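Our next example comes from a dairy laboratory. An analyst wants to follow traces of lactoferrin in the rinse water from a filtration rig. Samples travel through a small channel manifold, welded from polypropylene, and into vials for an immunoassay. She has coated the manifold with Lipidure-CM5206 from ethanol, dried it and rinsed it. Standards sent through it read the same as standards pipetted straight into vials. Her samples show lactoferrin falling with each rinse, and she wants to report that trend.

Polypropylene is the word that a surface chemist would pick out of that account. Whenever you hear that a channel has been coated, ask what lies underneath, because the same solution can behave very differently on different materials.

Suppose she had cast her manifold in PDMS. An ethanol solution of this MPC polymer might then have left her with walls that caught protein much as naked silicone does. We would tell her to make it up at half a percent by weight in nine volumes of chloroform and one of ethanol. We think that mixture opens up the rubber enough for the polymer to become entangled in it.

But she has no PDMS, and a weakness on silicone is no argument against ethanol on other plastics. She has used an ordinary treatment for polypropylene labware, and her standards come through as they should.

What should she do, then? She should read the samples against her calibration curve, correct for any dilution and plot concentration against rinse number. She can report the decline and keep her coating procedure.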